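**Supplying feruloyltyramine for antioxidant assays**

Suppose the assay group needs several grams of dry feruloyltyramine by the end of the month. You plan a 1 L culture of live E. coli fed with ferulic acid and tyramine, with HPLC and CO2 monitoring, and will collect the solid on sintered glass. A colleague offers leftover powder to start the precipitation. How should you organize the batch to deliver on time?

1. Leave the powder out. Although seeding removes the dissolved-product spike, expect more clogging and no extra product, going by the one run available.
2. Keep feeding ferulic acid at about 5 mM/h through the early respiration dip. Seeds don't prevent it, and it passes within about five hours.
3. Adopt seeds only if a side-by-side comparison shows good filtration and a higher titer, because your deadline depends on recovered solid.
4. Filter on harvest day, since stored broth can filter poorly. Wash once or twice with 30–50 mL of 2% HCl, and dry the cake for the assays.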